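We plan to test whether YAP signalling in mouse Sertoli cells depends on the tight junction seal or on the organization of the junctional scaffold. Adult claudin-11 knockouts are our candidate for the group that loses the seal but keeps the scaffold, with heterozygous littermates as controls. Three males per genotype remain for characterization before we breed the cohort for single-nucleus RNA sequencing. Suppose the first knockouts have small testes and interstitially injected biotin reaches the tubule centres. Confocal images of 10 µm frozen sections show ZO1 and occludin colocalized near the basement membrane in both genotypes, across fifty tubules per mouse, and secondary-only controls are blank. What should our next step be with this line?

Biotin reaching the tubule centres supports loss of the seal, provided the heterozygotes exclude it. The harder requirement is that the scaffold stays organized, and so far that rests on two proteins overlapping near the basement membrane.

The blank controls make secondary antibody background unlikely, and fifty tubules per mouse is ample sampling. But would these images look any different if the scaffold had come apart? Being organized means that each Sertoli cell is ringed by an unbroken belt shared with its neighbours. Those belts lie in a sheet around the tubule, and a 10 µm transverse slice catches only short pieces of them. ZO1 and occludin bind each other, so they could also remain together in isolated basal patches. Either arrangement could produce the staining you describe.

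Losing the principal claudin removes one of ZO1's membrane anchors, which makes such patches plausible. Whether the remaining anchors suffice cannot be worked out from these facts. If they do not, your cohort would have lost both seal and scaffold, and a change in YAP targets could not be assigned to either.

The next step is therefore to see the sheet face-on before breeding. Tease out tubules from the remaining knockouts and heterozygotes, stain them together as whole mounts for ZO1, and take confocal stacks through the junctional layer. Leave the far wall out of the projections so that it cannot fill gaps. Accept the line only if its cell borders form a connected network like the controls. I am confident that preservation is unproven until then.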